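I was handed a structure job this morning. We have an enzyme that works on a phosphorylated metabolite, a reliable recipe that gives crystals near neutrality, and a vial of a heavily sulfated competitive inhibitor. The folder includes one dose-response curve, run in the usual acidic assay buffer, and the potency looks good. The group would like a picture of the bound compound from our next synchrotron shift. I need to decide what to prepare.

My first impulse is to add inhibitor to the drops, but that curve says nothing about binding near neutrality. Sulfates stay ionized where phosphates can accept protons, so nearby carboxylates might need protonating instead. Two or three pH units could cost me a hundredfold in potency and leave the site empty.

So the first thing I need is a series of IC50 values at one substrate concentration, from the crystallization pH to well past the activity optimum. With Km at each point, I can compare Ki = IC50/(1 + [S]/Km). I can't assume every enzyme behaves this way, and if binding is tight under growth conditions I'll stay there.

Otherwise I'll grow crystals as usual and move them to the best inhibitory pH they can stand. I'll mix fresh precipitant with around 0.6 M buffer to overwhelm carryover, add almost as much compound as dissolves, and try twenty minutes. The cryoprotectant gets identical pH, buffer and ligand. I'll call it a complex only when omit density covers the whole molecule.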